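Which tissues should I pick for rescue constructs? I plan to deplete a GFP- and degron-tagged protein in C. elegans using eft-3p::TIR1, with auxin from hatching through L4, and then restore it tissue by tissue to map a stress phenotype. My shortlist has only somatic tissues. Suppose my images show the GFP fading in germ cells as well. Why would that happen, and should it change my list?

Best answer: With long auxin exposures, that driver can deplete germline protein along with somatic protein. Weak TIR1 expression in germ cells is the likely explanation, but somatic depletion might lower the protein indirectly. Either way, your phenotype would not establish a somatic site.

Results differ between labs, so quantify germ cell GFP under your exact conditions against untreated worms and tagged worms without TIR1. If it is reduced, test germline depletion with sun-1p::TIR1. Keep the germ line on your list, and claim somatic action only once another driver or shorter exposure gives the phenotype while measurably sparing germ cells.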